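A tiny stained balloon sometimes sits beside a pollen grain. It is probably expelled cytoplasm, but counting software can take it for another viable grain and overstate viability. A carefully chosen minimum size keeps it out.

Bacterial imaging has an oversized counterpart. When viruses burst cells, mutants without biofilm matrix can form big clumps that are measured as biofilm, and a maximum size excludes them. Both programs go wrong by treating a matching appearance as proof of identity.

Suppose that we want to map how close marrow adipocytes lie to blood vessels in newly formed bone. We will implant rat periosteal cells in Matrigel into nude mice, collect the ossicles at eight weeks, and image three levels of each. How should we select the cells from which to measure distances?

Picking out round holes would be easy, but would again let looks decide, drawing in objects of other origins.

- The viable grain or true biofilm corresponds to the adipocyte.
- The balloon or clump corresponds to a vacuole, probably of remaining gel.
- The inflated score corresponds to a map with too many fat cells, perhaps all false.

The match ends at the remedy, because no size rule is known to separate these vacuoles from fat.

Select by composition. Reserve frozen tissue at harvest, stain for perilipin and with Oil Red O, and include identically handled fat. Measure only from perilipin-rimmed cells supported by lipid staining, leaving out spaces negative for both. Before describing their surroundings as marrow-like, separate them from inflammatory infiltrate by identifying blood precursors, megakaryocytes and sinusoids containing red cells.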